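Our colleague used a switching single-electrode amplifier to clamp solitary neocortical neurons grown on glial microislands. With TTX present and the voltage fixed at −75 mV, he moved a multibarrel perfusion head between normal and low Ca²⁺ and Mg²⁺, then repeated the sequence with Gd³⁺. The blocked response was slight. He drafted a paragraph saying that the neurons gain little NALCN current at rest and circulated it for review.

Gd³⁺-sensitive responses in neocortical neurons can combine inward NALCN current with an outward current that fades at very negative voltages. His slight response could therefore reflect cancellation. Support for this is still sparse, so he should repeat the subtraction at steps between −100 and −50 mV, looking for reversal far negative of 0 mV. If he finds it, multiplying the −100 mV difference by 0.75 adjusts for driving force at rest. The draft should call this approximate and claim no upper limit, since scaling presumes constant conductance and expressed NALCN can conduct less when hyperpolarized.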